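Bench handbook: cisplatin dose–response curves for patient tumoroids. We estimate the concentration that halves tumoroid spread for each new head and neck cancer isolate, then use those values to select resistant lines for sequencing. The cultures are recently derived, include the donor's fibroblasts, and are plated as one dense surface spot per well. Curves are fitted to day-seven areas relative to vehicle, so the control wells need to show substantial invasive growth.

Run these assays on pure Matrigel and stimulate invasion through the medium.

1. Cast the gel at 4 mg/mL without collagen I. Fibroblasts can contract collagen mixtures to destruction in around five days, and the shrinkage mimics cisplatin sensitivity.
2. Dilute the drug in complete Endothelial Cell Growth Medium 2 mixed 1:1 with filtered, conditioned medium from cancer-associated fibroblasts. This promotes spread and maintains the stroma.
3. Before fitting curves, verify that each isolate's vehicle wells invaded without gel retraction through day seven, because few isolates have been tested this way.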